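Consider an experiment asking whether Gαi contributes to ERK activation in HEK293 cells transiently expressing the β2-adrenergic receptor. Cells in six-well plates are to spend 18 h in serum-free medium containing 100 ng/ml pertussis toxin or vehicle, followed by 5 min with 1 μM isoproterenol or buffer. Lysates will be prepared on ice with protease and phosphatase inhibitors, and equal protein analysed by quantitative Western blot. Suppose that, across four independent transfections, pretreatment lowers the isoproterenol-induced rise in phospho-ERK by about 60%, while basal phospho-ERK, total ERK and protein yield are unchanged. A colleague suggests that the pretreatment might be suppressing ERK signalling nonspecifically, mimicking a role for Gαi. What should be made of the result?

I'll first check whether the pretreatment can do its job. At roughly 105 kDa, 100 ng/ml pertussis toxin is about 1 nM, or around a million molecules per cell for 2 ml over a million cells. That is roughly comparable to or above the Gαi pool, and although only a fraction enters, it acts catalytically. Uptake takes an hour or two against the 18 available, so modification should be nearly complete. Any shortfall would make me underestimate the Gαi contribution, and could not create the reduction.

Could the suppression be nonspecific? The toxin's binding subunit can signal independently of Gαi, but generally at micrograms per millilitre, roughly ten or more times this dose. General sickness or damage to the ERK cascade would have to remove more than half the response while sparing basal phospho-ERK, total ERK and protein yield. Basal phospho-ERK is low after starvation, so I wouldn't lean on it alone, but those observations and the low dose together make this unlikely.

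I also wonder whether the stimulus runs out or saturates. The well holds about 2 nmol of isoproterenol against at most a few picomoles of receptor, and little will oxidise in five minutes. That time is near the usual ERK peak, and both groups receive the same near-maximal dose. Saturation of the cascade or blot would tend to shrink the difference.

I would therefore take the result as good evidence that Gi/o proteins, most plausibly Gαi in these cells, contribute to isoproterenol-induced ERK activation. About 60% of the five-minute response depends on them, although this does not distinguish Gαi itself from its released Gβγ, or prove direct receptor coupling. An intact response to submaximal EGF would answer the colleague directly, but the conclusion is reasonable as it stands.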